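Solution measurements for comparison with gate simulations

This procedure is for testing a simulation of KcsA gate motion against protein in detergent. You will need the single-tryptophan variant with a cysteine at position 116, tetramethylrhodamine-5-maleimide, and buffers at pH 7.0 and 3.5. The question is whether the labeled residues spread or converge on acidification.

1. Label two batches, at 0.4–0.6 and about 0.05 dyes per subunit. Labeled channels in the second mostly carry one dye, providing a reference without neighbors.
2. Record blank-corrected A520/A554 for the heavy batch at each pH, solely to mark state. In this preparation, stacked dye pairs (H-dimers, 520 nm) increase as acid spreads the sites. Equating more dimer with closer sites could make you reject a correct simulation.
3. Measure both batches' fluorescence anisotropy and subtract heavy from sparse. Energy transfer between nearby dyes (homo-FRET) lowers anisotropy, so a shrinking difference indicates separation.
4. Confirm that fluorescence lifetime stays constant, because a shorter lifetime also raises anisotropy.

Is this sure to work? You can rely on acid opening to raise the ratio and reduce the extra depolarization in this variant, and with both controls the anisotropy gives direction. It will not supply distances unless you model dimers and mixed labeling. Judge the simulation by whether its direction of motion agrees with step 3.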